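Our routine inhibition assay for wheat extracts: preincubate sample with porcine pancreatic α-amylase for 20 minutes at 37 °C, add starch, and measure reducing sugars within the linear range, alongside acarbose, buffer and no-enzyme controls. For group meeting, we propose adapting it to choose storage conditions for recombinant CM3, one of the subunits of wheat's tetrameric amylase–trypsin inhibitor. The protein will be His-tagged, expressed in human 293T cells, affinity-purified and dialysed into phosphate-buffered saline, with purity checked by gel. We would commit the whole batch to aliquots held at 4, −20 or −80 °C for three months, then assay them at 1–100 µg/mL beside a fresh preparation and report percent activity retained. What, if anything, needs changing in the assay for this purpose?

The assay is well controlled for extracts. Acarbose shows that the enzyme can be inhibited, no-enzyme wells account for reducing material in the sample, and readings are within the linear range. The new preparation brings imidazole and possibly metal ions, but dialysis should remove most of these. Chloride in the saline activates pancreatic amylase, which a matching buffer control covers. Phosphate can acidify on freezing, but any resulting damage is a real part of the storage conditions being compared.

The protein itself is a less secure substitution. Wheat extracts contain several inhibitors, including dimeric forms that act strongly on mammalian amylases, so inhibition by an extract does not show that CM3 contributes. CM3 normally works with partner subunits in a tetramer known chiefly for inhibiting insect amylases. Expressing it alone removes those partners, and the tag and mammalian host could further alter its folding or binding surface. Even correctly folded CM3 may therefore do little to the porcine enzyme.

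Nothing in the plan excludes this. A gel establishes purity, and acarbose inhibits by its own mechanism. The top dose is roughly 6 µM, which is ample for a potent inhibitor but cannot compensate for a missing binding surface. The fresh comparator would expose the problem only after three months, with the whole batch committed. If it gave no inhibition, percent activity retained would be a ratio of two noise-level values, and intact and ruined aliquots would look alike.

The missing piece is evidence that there is any activity to retain. Before committing the batch, I would test a little fresh CM3 at 1–100 µg/mL against its dialysis buffer, with wheat extract as a positive control. The storage study should use this assay only if inhibition is clear and dose-dependent. Otherwise, storage should be chosen by recovery of soluble, unaggregated protein on size-exclusion chromatography, and the result reported as physical stability.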